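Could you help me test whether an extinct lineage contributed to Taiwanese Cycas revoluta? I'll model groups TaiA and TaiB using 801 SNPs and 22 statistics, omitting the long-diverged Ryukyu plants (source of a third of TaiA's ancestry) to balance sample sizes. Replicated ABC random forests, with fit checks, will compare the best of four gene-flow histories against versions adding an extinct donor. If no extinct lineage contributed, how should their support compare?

Let's draw the true history first, with TaiA, TaiB and a long-separated Ryukyu branch, and an arrow from Ryukyu supplying a third of TaiA's ancestry. Now we erase the Ryukyu samples. Their alleles remain in TaiA, giving it extra diversity, private variants and divergence from TaiB.

Next we ask which candidate can produce that pattern. The four basic histories can only adjust population sizes, split times and exchange between the Taiwanese groups. The versions with an extinct donor have an unsampled, divergent branch feeding into Taiwan, which is just what Ryukyu has become. Nothing in our 22 statistics says whether that branch is still alive.

Could the effect be too small to matter? A few percent from a close relative might be, but a third from a long-diverged source is large, and 801 SNPs will probably register it. A larger TaiA population could mimic some of it, though probably not the whole frequency pattern. Our checks won't protect us, because replicate forests will repeat the same choice, and the donor model can fit well precisely because its shape is right.

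So even with no extinct contributor, we should expect the extinct-donor versions to receive more support, probably with a contribution approaching a third. That would show only ancestry from outside the two modelled groups. We should restore the Ryukyu plants, subsampling if necessary, although ABC handles unequal samples when the simulations match them. We then compare histories containing Ryukyu-to-TaiA gene flow with and without an additional ghost, using simulated datasets to measure how often the ghost wins falsely. In that comparison, the ghost should gain no consistent advantage.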